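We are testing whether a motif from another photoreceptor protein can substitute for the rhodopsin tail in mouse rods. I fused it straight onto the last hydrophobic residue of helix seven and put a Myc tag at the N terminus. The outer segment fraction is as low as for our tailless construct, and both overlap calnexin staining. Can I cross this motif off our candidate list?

Keep it for now. Your fusion drops the lysine flanking helix seven, and a poorly seated helix may keep rhodopsin in the endoplasmic reticulum regardless of the motif. Put that single lysine back in both existing constructs, then image all four side by side. You need both new versions, since neither lysine nor motif may work alone. If only the combination raises the outer segment fraction, even partly, the junction probably concealed the motif's activity. Claim specific targeting only if it also beats an untargeted membrane protein. Your present result leaves sufficiency open.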